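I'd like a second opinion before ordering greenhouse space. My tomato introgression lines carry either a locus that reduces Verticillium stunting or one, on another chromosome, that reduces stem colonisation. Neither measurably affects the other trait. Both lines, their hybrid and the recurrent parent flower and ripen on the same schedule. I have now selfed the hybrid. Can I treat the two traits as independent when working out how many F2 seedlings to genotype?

Yes, use ordinary independent assortment. Traits with separate loci can still correlate when both follow development time, as when slow families are more stunted but less colonised. Selecting healthy-looking plants can then favour fungal spread. Your lines share a background and a developmental schedule, so there is no timing difference to create that link.

Expect one seedling in sixteen to be homozygous for both favourable alleles. Genotyping 160 should give about ten. Keep those plants, then confirm relative height and stem colonisation in their progeny as usual.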